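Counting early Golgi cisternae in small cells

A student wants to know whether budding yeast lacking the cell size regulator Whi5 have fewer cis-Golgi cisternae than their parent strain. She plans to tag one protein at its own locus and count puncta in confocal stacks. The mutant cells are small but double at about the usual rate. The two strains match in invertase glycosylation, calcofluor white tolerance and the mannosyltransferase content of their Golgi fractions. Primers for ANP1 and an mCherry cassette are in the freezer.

Most people would start by tagging Anp1, a standard cis-Golgi marker, and here that is the right choice.

Anp1 becomes unreliable when a mutation impairs glycosylation or Golgi recycling. It is a mannosyltransferase subunit, so cells with a weakened pathway may not tolerate a bulky tag on it. It also depends on retrograde transport, so it can drain from cisternae that are still present. Such mutants need a marker outside the affected pathway, even if they grow normally. This student's mutant, however, has normal glycosylation, wall tolerance and Golgi enzyme content, so she has no reason to change markers.

She should transform both strains in parallel with the ANP1 tagging cassette, confirm integration by PCR and keep several independent clones. She should then image log-phase cultures with identical settings, taking stacks through whole cells, and count puncta using one threshold. Because the mutant is smaller, she should report counts both per cell and per unit volume. A reproducible difference can be read in the usual way, as a difference in cisterna number.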